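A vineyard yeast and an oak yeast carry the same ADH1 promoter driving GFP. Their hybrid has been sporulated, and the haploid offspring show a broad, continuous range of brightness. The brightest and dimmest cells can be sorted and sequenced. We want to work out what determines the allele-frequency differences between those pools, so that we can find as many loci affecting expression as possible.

An allele with effect a keeps its neighbor, with effect b, with probability 1 − R. Its apparent effect is therefore a + b(1 − R) − bR = a + b(1 − 2R). Equal opposites leave only 2Ra.

For close loci after n meioses, R ≈ r(n + 1)/2, where r is the single-meiosis recombinant fraction. Three meioses thus nearly double that remainder, exposing hidden loci, whereas re-sorting leaves linkage intact.

So randomly mate and sporulate large, unselected populations twice more before sorting. Results elsewhere are mixed, so check by comparing locus counts after one and three meioses.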